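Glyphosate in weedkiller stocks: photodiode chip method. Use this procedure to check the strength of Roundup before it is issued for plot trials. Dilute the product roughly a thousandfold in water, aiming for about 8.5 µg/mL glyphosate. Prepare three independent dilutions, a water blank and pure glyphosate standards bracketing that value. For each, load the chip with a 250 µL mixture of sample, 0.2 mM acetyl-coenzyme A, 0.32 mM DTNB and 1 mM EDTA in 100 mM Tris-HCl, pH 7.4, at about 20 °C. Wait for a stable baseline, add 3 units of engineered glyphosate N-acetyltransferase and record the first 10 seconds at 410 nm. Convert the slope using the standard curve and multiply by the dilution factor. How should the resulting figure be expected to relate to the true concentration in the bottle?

The enzyme releases one coenzyme A per glyphosate acetylated, and DTNB converts that thiol into a yellow product. At 8.5 µg/mL, glyphosate is about 50 µM, so both reagents are in excess. Any curvature during the 10 seconds is shared by the bracketing standards.

Formulation additives are absent from those standards and could inhibit the enzyme or scatter light. However, a thousandfold dilution leaves roughly a few to a few tens of µg/mL of surfactant, which is unlikely to disturb a soluble enzyme appreciably. The Tris controls pH, EDTA binds stray metals, and constant colour or haze contributes to the baseline rather than the slope.

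The other possible discrepancy concerns the label. Glyphosate acid standards give acid equivalents, whereas a label may quote the isopropylamine salt, which weighs about 1.35 times as much. The stated dilution also implies a product of about 8.5 g/L, so a 360 g/L concentrate would need roughly 42,000-fold dilution to reach the target.

With the diluted sample inside the standard range, the calculated figure should agree with the true bottle concentration, expressed as glyphosate acid, within ordinary dilution and assay error. No substantial formulation bias is expected.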